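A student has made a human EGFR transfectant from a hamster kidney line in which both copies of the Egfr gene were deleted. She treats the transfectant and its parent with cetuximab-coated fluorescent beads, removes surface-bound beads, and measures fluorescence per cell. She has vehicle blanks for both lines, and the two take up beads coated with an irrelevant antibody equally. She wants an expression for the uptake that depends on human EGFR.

Write each reading as the sum of its sources. Let V be the vehicle blank, N nonspecific uptake, O uptake through the host's own EGFR, and H uptake through human EGFR:

Transfectant reading = V(transfectant) + N + O + H

Parental reading = V(parent) + N + O

The same N serves for both because the lines take up irrelevant beads equally. Removing each line's blank leaves T = N + O + H and P = N + O.

P overstates nonspecific uptake when the host expresses an ortholog that the antibody recognizes, as may happen with hamster EGFR. Separating N from O then requires blocking with excess free antibody in each line.

These cells, however, have lost both copies of Egfr. They make no hamster EGFR, so O = 0 and P = N. It follows that:

**H = T − P**

The student should use ordinary parental subtraction. She can report (T − P)/T as the receptor-dependent fraction and P as nonspecific uptake.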